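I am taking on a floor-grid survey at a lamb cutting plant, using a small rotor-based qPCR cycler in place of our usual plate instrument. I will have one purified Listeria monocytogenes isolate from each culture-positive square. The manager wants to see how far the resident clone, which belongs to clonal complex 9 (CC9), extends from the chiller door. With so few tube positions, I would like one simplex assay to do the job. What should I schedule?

I need more than the CC9 run. Isolates of a single CC9 clone can differ in whether they have lmo1118, and those missing this target are negative on any cycler. Leaving their squares blank would shrink the apparent spread, however good my control looked.

I also need to be strict about positives, since other complexes can cross Ct ≤ 25 in simplex reactions. Requiring Ct < 18 largely prevents that under the conditions it comes from, so it will be my starting local cutoff. I will use duplicate 10 μL reactions, each with 1 μL of DNA at 5–15 ng/μL.

The first runs will test CC9. Only negative and intermediate isolates will go on to assays for the site's other complexes, which saves tube positions. The leftovers will get prs/plcA species qPCR, followed by genome sequencing, with multilocus sequence typing (MLST) for the complex and whole-genome MLST for relatedness.

I will mark the unassigned squares as pending and send their isolates for sequencing before drawing the boundary.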